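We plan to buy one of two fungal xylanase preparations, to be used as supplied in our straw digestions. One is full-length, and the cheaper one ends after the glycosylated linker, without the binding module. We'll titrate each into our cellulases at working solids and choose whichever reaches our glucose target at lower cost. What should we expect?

The cheaper enzyme is a partial truncation, and those can understate what a molecule's core can do. Shortened regulatory RNAs sometimes regain activity when cut further, possibly because an interfering scrap is removed. Likewise, a stranded glycosylated linker can make a xylanase poorer on straw than its catalytic domain alone. That isn't seen everywhere, so someone measuring the module's contribution should check both truncations.

The error arises, however, only when the gap is attributed to the module. You are choosing between finished products. If the linker hampers one, it will hamper it in daily use too, and that belongs in your comparison.

The shorter enzyme will probably need a higher dose, though the gap may narrow at high solids. Run the two titrations as planned, multiply each required dose by its unit price, and buy the one that costs less per digestion.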